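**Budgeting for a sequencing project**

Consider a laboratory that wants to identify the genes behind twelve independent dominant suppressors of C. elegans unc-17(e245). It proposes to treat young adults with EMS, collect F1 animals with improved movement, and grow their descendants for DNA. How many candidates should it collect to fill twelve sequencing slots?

The number depends chiefly on the parents' age at treatment. With young adults, most fertile candidates leave no suppressed descendants, so twelve picks would fall far short. With L1 to L3 parents, nearly every fertile candidate founds a line. The laboratory should therefore mutagenize synchronized L1 to L3 larvae, spread them over many plates, and collect candidates from somewhat more than twelve of those plates. It should then culture each candidate alone and assign the slots to twelve lines, all from different parental plates, that show suppression in the F2.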